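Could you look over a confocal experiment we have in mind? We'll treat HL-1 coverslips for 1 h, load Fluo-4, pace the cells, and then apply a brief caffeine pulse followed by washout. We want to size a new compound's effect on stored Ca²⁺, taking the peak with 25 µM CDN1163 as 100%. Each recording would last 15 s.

Record for 3 min, and normalize peak minus baseline to vehicle coverslips. In HL-1 plate assays with Calcium 6, a 2 h CDN1163 treatment boosts the peak while dose-dependently stretching half-decay from seconds to nearly a minute. Fifteen seconds would cut off such a tail.

With your dye, timing, pacing and washout, the slowing remains an open question, so begin with vehicle and 1, 5 and 25 µM CDN1163. Time the fall to half amplitude in every group, including your compound's. Unless the control's time stays near vehicle, use it only to confirm that the cells respond.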